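A process can look healthy on its way to a step that it will fail. In fruit flies, cones of actin travel along bundled sperm to separate them. The cones can move normally without wrapping each sperm in membrane, so watching them overstates success. Electron microscopy of mature bundles reveals what was actually accomplished.

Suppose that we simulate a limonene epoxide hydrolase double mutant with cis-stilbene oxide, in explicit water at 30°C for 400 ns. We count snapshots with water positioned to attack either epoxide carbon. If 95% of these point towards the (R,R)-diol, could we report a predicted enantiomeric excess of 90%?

The positioned water, like the moving cone, shows progress with the hard part still ahead. It stays at least 2.8 Å from the carbon, whereas the transition state typically brings it to about 2.4–2.7 Å. Each carbon here carries a phenyl ring, whose clashes and orbital alignment apparently become decisive over that last stretch. Because two routes compete, the error can run either way, and this mutant might even favour (S,S).

With such groups on the reacting atoms, counting can be no better than chance at predicting handedness, as it is for this substrate even with long runs. Instead, calculate both transition states by density functional theory in a 300–350-atom active-site model, first checking known variants of each preference. Support for this approach is still limited, so trust the direction of the energy gap more than the excess it implies.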